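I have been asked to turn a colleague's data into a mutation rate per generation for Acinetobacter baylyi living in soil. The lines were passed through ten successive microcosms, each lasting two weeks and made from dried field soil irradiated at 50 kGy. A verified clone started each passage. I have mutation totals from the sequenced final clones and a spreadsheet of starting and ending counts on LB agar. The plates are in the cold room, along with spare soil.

The rate is mutations divided by generations, and my generations come entirely from those LB counts. Verifying one clone tells me nothing about the other colonies. I cannot take the dose as proof of sterility either, because tolerant cells can persist in dry soil and regrow during two wet weeks. Counting them would inflate the generations and make the rate too low.

Before dividing, I will sort the saved colonies by type and test representatives by strain-specific PCR. Pink ones would suggest Deinococcus, but color settles nothing. I will also incubate replicate portions of spare soil, moistened but uninoculated, and plate them through day 14, holding plates for at least a week and recording the detection limit. I have no good estimate of how common survivors are.

For each passage, I will calculate log2(fN/N0), using the confirmed fraction f, final total N and starting inoculant count N0, both per gram of dry soil. If f were one eighth, the spreadsheet would overstate that passage by three doublings. Then I will sum the passages, noting that net doublings miss divisions offset by death.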